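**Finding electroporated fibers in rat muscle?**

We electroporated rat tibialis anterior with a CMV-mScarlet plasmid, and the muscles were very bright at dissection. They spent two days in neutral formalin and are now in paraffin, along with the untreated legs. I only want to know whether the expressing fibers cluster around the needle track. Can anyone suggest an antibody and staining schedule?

**Best answer**

You may be able to see those fibers in an hour without an antibody. Embedding dims mScarlet, but a heavily loaded cell can stand out on the fraction that remains. Staining takes about two days, and its heat retrieval may wipe out that remainder.

Cut 5 μm sections from both legs, keeping the neighbors. Warm at about 60°C until the wax just melts. Give them two xylene baths, then 95% ethanol, 75% ethanol and distilled water, about 3 minutes per bath. Coverslip in aqueous antifade with DAPI and image promptly with red widefield filters.

Expose just short of saturation and photograph the untreated leg identically. Believe fiber-shaped signal well above that control, and distrust anything that also glows green.

The support for this is qualitative and comes from mouse lung. Labs have mixed results even with bright reporters, and muscle has substantial background, so check once by immunostaining the neighbor of a known positive section. Also stain if you see little or nothing, or need to include dim fibers.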